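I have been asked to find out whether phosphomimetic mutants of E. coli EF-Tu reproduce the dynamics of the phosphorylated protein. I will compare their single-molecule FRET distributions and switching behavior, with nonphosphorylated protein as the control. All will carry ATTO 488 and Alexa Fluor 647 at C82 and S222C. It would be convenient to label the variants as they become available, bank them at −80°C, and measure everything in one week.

My comparison could end up reflecting storage. Freezing and thawing labeled EF-Tu, even with glycerol and flash-freezing, can sporadically add a population near 0.9 to 1 in efficiency, though the evidence is only informal. I could mistake that for closing and invent a resemblance or difference between variants.

I need a never-frozen GDP histogram for each variant, since only my nonphosphorylated control can be assumed to be mostly open. I will schedule measurements directly after labeling, and accept a thawed tube only if its GDP histogram matches that variant's own fresh reference.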